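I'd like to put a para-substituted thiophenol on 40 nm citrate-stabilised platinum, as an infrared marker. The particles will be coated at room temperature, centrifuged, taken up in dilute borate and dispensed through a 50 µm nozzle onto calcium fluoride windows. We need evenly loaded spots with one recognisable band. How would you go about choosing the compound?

Your marker will compete for the surface with the ions that make the particles repel each other. Whenever such ions are displaced without enough charge being restored, a colloid is liable to coagulate.

For you, losing citrate could mean a blocked nozzle or underloaded spots, however handsome the marker's spectrum.

The guidance I have comes from citrate gold, so treat it as a lead for platinum. There, dispersion follows the substituent's Hammett constant rather than its liking for water. Electron-withdrawing groups sustain negative charge, probably through thiolate formation, while methoxy, hydroxy and amino bring the particles down.

Restrict your first round to strongly positive σp: nitro, cyano and trifluoromethyl. Coat small portions, starting around 4 µM, and take an uncoated portion through the same spin and resuspension. Look for comparable absorbance and zeta potential, with no sediment. From those that pass, take the one with the clearest infrared band.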